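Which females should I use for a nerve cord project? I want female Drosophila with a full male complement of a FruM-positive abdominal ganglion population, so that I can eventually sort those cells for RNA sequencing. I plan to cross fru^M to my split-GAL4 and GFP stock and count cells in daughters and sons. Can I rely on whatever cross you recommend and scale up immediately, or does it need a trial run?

Run a pilot, because neither that cross nor its alternative is guaranteed for your cells.

The dependable finding concerns male-specific Tk-GAL4 neurons in the adult brain. There, fru^M/+ females have an incomplete labeled set, while females with fru^M over the fru^4-40 deficiency have the male number. The reason is unknown, as is whether abdominal neurons do likewise.

You can adopt the breeding route and controls now. Put fru^4-40 into your reporter stock, recombining third-chromosome transgenes as necessary. Collect both female genotypes separately, along with females lacking fru^M and +/+, +/fru^4-40 and fru^M/fru^4-40 males. Use the same labeling tools throughout. If either driver half is inserted at fru, count it in the genotype. The fru^FLP knock-in, for example, acts as a hypomorph, though only male counts of those brain neurons support that.

What needs testing is whether your population reaches male numbers. If both female genotypes do, your simple cross is adequate for cell number, although doublesex remains female. If neither does, examine labeling and doublesex dependence before sorting. If only fru^M/+ falls short, scale up over the deficiency.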